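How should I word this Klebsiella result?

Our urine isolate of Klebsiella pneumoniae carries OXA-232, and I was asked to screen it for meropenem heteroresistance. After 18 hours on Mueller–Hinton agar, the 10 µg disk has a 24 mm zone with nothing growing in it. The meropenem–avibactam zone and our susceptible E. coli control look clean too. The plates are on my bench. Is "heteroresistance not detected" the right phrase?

Best answer: Write "undetermined at 18 hours" and put those plates back. OXA-48-like producers can have a spotless, susceptible-sized zone overnight and visible colonies in it by 40 hours.

Photograph everything first, and keep 24 mm as the diameter for categorization. Give all the plates another 22 hours at 37 °C, then search the zones with the photographs beside you.

Start with the E. coli. Its zone must still be clear, which argues against the drug simply having worn out. Otherwise, repeat the test. Next, look for discrete colonies in your isolate's meropenem zone and verify that they are K. pneumoniae. If so, write "screen-positive, colonies first seen at 40 hours". An empty combination zone would then suggest that they depend on an avibactam-sensitive enzyme. If nothing has appeared, write "screen-negative at 40 hours". List OXA-232 separately.

A negative does not exclude rare resistant cells or show that meropenem will work. Late colonies are not well validated either, so confirmation takes prompt comparison of their minimum inhibitory concentrations with the parent's, plus population analysis profiling.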